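A protein that stains the edge of young Toxoplasma cysts but the interior of old ones seems to have migrated. However, mild detergent left in the staining buffers can extract it from the older cysts' edges. With only a brief detergent pulse, it remains there.

The gene regulator YAP1 can seem equally misplaced. It looks nuclear under the microscope, yet turns up mostly in the soluble fraction once cells are broken and their nuclei washed. Firmly anchored histones remain where expected, so the controls give no warning.

Both apparent locations are produced by the procedure, which dislodges whatever is least securely held.

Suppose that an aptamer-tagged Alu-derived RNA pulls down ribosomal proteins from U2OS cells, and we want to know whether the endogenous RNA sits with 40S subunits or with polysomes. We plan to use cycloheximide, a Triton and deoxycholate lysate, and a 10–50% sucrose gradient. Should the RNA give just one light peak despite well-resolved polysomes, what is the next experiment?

Lysis and sedimentation can do to this RNA what detergent and washing do to those proteins, with polysomes surviving as histones do. The light peak could thus wrongly discredit the pull-down. A gradient cannot be reduced to a brief pulse, so crosslink beforehand. Mild doses borrowed from translation factor work can still leave much of the RNA behind, and about 2% formaldehyde may be needed. That figure rests on one RNA, so titrate.

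1. Rock cells for 10 minutes at room temperature in serum-free medium with cycloheximide and 0, 0.5, 1, 2 or 3% formaldehyde.
2. Add glycine to 100 mM and wash in cold PBS.
3. Lyse with five 10-second sonication bursts on ice, at about 30% output. Fixed polysomes remain detectable.
4. Measure the proportion of target at 40S and beyond, using rRNAs to identify the widened peaks.
5. Keep the dose where retention levels off, or the strongest that permits efficient lysis. Do not lower it merely to sharpen the trace.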